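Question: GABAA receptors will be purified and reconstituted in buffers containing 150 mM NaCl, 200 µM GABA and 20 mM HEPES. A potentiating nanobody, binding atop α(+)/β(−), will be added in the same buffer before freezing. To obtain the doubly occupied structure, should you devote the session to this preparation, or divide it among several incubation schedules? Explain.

Model answer: Steric obstruction can be dismissed because GABA uses different interfaces. A subtler issue is the use of a partner that stabilises closed binding sites, which may deny entry to a ligand arriving later. A potentiator at this position can apparently shut the contacted β subunit's pocket from a distance, leaving it unfilled.

That requires the potentiator to meet an empty pocket. Here, saturating GABA is in every buffer from purification onwards, so the sites are loaded before the nanobody appears, and adding it does not dilute the agonist. Any lid it stabilises closes over GABA.

Extra schedules would only take particles away from the desired map. Use the single preparation as written, give it the whole session, and refine normally, expecting two bound agonists.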